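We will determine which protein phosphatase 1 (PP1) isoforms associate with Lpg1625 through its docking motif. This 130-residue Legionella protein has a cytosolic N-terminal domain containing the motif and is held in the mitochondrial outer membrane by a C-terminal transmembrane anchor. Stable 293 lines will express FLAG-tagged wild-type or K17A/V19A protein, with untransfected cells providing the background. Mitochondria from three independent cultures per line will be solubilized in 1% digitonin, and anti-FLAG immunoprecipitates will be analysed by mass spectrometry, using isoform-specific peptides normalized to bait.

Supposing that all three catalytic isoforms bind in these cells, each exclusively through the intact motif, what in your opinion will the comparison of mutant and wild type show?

K17A/V19A removes a basic residue and the key valine of an RVxF-type motif, whose binding groove is conserved across PP1α, PP1β and PP1γ. Losing that hydrophobic contact plausibly weakens binding by roughly a hundredfold or more. As an illustration, with free PP1 near 10 nM, shifting the dissociation constant from 100 nM to 10 µM lowers occupancy from about 10% to 0.1%. Free PP1 is scarce because many endogenous regulators compete for it, so saturation is unlikely to conceal the defect. Dilution and an hour or more of capture and washing will further disfavour weak complexes.

The substitutions could conceivably misdirect the protein, mimicking lost docking. However, they lie roughly 90 residues from the C-terminal anchor, which, with its flanking residues, directs targeting. Moreover, mitochondria are isolated first and PP1 is normalized to recovered bait. Even a twofold targeting defect would largely cancel, and one severe enough to matter would be evident as missing bait.

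The isoforms are also about 90% identical, leaving only a few distinguishing peptides each. This limits sensitivity, but each peptide is compared with itself across lines, so differences in ionization cancel. Background or the detection limit will probably cap the measurable fold change.

The comparison should therefore show all three isoforms enriched with wild-type Lpg1625 and all three reduced to about the untransfected background with K17A/V19A, despite comparable bait recovery. Peptides undetected in the mutant will give lower bounds on the loss, and partners that bind independently of the motif and PP1 should remain.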